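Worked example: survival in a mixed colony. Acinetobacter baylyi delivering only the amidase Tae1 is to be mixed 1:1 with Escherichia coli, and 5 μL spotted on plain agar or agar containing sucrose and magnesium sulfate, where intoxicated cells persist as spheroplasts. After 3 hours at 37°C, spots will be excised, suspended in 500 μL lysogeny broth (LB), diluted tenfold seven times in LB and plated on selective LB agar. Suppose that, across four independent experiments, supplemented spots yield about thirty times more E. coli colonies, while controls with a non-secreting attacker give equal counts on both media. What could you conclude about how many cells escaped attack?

If this count misled me despite clean controls, where would the error have entered? The non-secreting attacker makes no spheroplasts, so that control can't tell me whether intoxicated cells, kept intact by sucrose, later repair their walls and get counted as having escaped.

To explain the whole difference, rescued cells would have to supply about 29 of every 30 colonies. But I have to follow them through the harvest. They go into ordinary LB, are mixed and serially diluted in it, and must then grow on agar without osmoprotectant. A cell that needed sucrose and magnesium to stay intact should burst when they are withdrawn, much as it would have on plain agar. Some lightly damaged cells may repair themselves beforehand, but spheroplasts lying beside active attackers remain exposed to further hits. I therefore think rescue is unlikely to dominate.

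Could the supplement simply help E. coli grow, or disable the attacker? Equal control counts argue against a growth advantage, and the formation of spheroplasts shows that Tae1 is still being delivered and acting, though it doesn't prove an identical firing rate.

I would conclude that the supplemented spots contain about thirty times more E. coli that escaped lethal intoxication, consistent with unlysed victims shielding the cells behind them. The count includes descendants produced during the three hours and any cells hit harmlessly, so it measures the surviving population at harvest. I would keep the dilution in plain LB, since that step removes the spheroplasts from the count.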